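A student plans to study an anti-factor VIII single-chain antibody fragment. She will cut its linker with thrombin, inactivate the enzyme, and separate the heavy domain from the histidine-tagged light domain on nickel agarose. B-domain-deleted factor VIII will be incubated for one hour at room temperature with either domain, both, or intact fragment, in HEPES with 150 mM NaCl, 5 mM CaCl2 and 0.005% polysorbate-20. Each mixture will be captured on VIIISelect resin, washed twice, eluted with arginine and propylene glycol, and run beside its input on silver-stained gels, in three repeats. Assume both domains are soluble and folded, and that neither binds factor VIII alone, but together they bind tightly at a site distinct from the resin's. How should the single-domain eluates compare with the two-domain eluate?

Let's ask how a lone domain could reach the eluate. It could stick to the resin, since unpairing exposes a hydrophobic face, and arginine with propylene glycol would release it. But we have folded, soluble domains meeting hydrophilic agarose and a camelid ligand selected for factor VIII. Salt and polysorbate discourage weak adsorption, and two washes remove most trapped liquid. To confuse us, background would have to approach the near-stoichiometric recovery of a tight complex. Traces are much likelier, and a run without factor VIII would identify them.

Next, the nickel step could leave some heavy domain paired with the tagged light domain, or some uncut fragment beside it. We would need substantial contamination to mimic the two-domain result, and the silver-stained inputs would reveal that.

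Finally, surviving thrombin could cut factor VIII, but we have inactivated it. The calcium helps keep the factor VIII chains together, and harsh elution comes only after binding and washing are complete.

We therefore expect similar factor VIII bands in all eluates. The single-domain eluates should show no domain band, or only a faint trace. The two-domain eluate should clearly contain both, at roughly 12–15 kDa and possibly overlapping, with recovery resembling that of the intact fragment.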